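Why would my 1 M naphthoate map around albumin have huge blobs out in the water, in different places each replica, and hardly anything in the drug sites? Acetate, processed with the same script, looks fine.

Your naphthoate is most likely aggregating. At 1 M, counterions screen its charge, and its rings can stack into clusters that form in different places each run and starve the drug sites of free probe. Acetate has no rings to stack.

View the last frames and plot the largest probe cluster against time, using a carbon contact cutoff of about 4.5 Å. Growing clusters confirm it, and mean you need to rerun.

- If the rings are packed together, drop to 0.05 to 0.1 M, which is plenty given albumin's affinity for aromatic anions. If they still cluster, or you need 1 M, add a SILCS-style repulsion between uncharged dummy sites at the ring centres, acting only between different probes. Start with a Lennard-Jones pair Rmin of 12 Å and ε of 0.0001 kcal/mol, zeroed against all other atom types. These values may need tuning for naphthoate, so check that the stacks disappear.
- If sodium bridges the carboxylates, apply an NBFIX correction suited to your force field. This is less likely, since acetate behaves.

Test the new conditions for 50 to 100 ns without protein, then run at least five replicas of 100 to 200 ns, normalising to the measured bulk concentration. If clustering persists, use benzoate as a smaller substitute.

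Sudlow sites I and II are buried, so they may fill slowly even with dispersed probes. If they stay empty, place a naphthoate in each, guided by the warfarin and ibuprofen complexes. Stable binding would suggest slow entry, but keep those seeded runs out of your maps.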